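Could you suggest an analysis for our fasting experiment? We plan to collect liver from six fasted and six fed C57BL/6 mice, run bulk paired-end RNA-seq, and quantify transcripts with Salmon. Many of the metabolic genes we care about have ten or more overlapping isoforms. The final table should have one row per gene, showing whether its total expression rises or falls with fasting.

Use undivided counts. Reads that fit several isoforms matter when testing transcript usage, where dividing counts by their quantification overdispersion helps some tools and hurts others. Results on that differ between labs, so it would call for checking on simulated reads. Your table, however, concerns each gene's total. A read assigned to the wrong isoform still counts toward the same gene, so the ambiguity largely cancels. Summarize Salmon's output to genes with tximport, filter low counts, normalize, and compare fasted with fed mice using edgeR's usual glmQLFit and glmQLFTest.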